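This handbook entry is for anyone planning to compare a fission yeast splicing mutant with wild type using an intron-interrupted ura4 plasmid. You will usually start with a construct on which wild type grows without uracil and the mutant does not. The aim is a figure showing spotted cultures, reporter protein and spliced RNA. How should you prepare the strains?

A construct picked for its plate contrast may yield little spliced product even in wild type.

1. Test a graded series of branchpoint-to-3′-splice-site distances in both strains, because one strength may not suit every assay.
2. Spot a weak reporter, since it separates growth.
3. Blot an intermediate reporter, since it shows the protein difference more clearly even when both strains grow.
4. Include an efficient reporter to show that detection works.
5. Start RT–PCR with the intermediate reporter, because RNA follows the same trend as protein, and label each panel with its construct.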